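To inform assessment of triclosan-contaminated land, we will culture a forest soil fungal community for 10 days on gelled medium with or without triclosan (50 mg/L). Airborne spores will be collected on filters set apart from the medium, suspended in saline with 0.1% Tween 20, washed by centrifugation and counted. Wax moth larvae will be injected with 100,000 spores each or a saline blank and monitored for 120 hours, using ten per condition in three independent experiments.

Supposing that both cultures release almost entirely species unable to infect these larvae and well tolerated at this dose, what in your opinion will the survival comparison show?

If the spores are harmless and well tolerated, I need some other cause of death to get a misleading difference. The saline blank covers injection injury, but it never passes through the culture, so it couldn't reveal triclosan or a breakdown product travelling on the spores. Deaths from that would appear only in the triclosan group and could be mistaken for infection.

How much could travel that way? Triclosan is hydrophobic and could associate with spores, but it has low volatility, the filters are apart from the medium, and the spores are suspended in detergent and washed. At roughly 10 to 100 picograms each, 100,000 spores weigh 1 to 10 micrograms. Even if they retained a thousand times the medium's concentration, or 5% by weight, they would deliver about 0.05 to 0.5 micrograms. In a larva of roughly 250 milligrams, that is 0.2 to 2 mg/kg under a very generous assumption. I would expect acute killing to need considerably more, and the real load should be far lower. Products such as methyl triclosan or chlorophenols are more volatile, but they face the same limit on carrier mass and would have to be exceptionally potent.

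I also wonder about residual Tween, which the blank lacks. Washing should leave only traces of an already mild detergent, and both spore preparations get the same treatment, so I can't see it separating them.

I therefore expect high survival through 120 hours in both spore groups, close to the saline blank, with perhaps an occasional death from handling and no meaningful difference between triclosan and control. Triclosan may still have changed which species sporulate. The result would show only that the airborne spores from these cultures are no more lethal to the larvae at this dose, and would not establish that contaminated land is safe.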